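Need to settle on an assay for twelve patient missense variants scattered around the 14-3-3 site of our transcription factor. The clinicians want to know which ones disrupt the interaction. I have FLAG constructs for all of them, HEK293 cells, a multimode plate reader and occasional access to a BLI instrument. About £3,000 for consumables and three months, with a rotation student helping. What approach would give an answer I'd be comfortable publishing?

I'd run quantitative FLAG co-IPs against endogenous 14-3-3 for all twelve, then follow up the informative variants by fluorescence polarisation (FP) with phosphopeptides. The co-IP needs no cloning and catches variants that prevent phosphorylation, which a synthetic phosphopeptide would miss. FP then shows which ones damage binding itself.

- In weeks 1 to 3, establish a clear difference between wild type and the phosphosite alanine mutant. Start with a 6 cm dish and 2 µg DNA, harvest at 24 to 48 hours, and lyse in 150 mM NaCl and 0.5% NP-40 buffer with protease and phosphatase inhibitors. Check that the transcription factor is actually extracted. Meanwhile, have the student purify one 14-3-3 isoform, preferably a strong binder such as gamma or eta.
- In weeks 4 to 7, run three or four independent transfections, with wild type, alanine mutant and empty vector on every blot. Probe with a pan-14-3-3 antibody and normalise to recovered FLAG, ideally by fluorescence. Elute with FLAG peptide, since antibody light chain runs close to 14-3-3. Add a phosphosite antibody if available, remembering that variants can alter its epitope.
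- In weeks 8 to 12, run competition FP using one fluorescent wild-type phosphopeptide at 10 to 50 nM, 14-3-3 near its Kd, and titrations of unlabelled peptides. Include wild-type and unphosphorylated competitors. Order by week 5, as synthesis takes several weeks.

Allow roughly £1,200 for beads, antibodies and culture, £1,400 for the tracer and about six peptides, and the rest for repeats. Get quotes first.

If your reader lacks polarisation optics, use BLI with biotinylated peptides, loaded sparsely to limit avidity from the 14-3-3 dimer. If the co-IP is too weak or noisy, switch to NanoBiT or NanoBRET, which preserve transient interactions but require recloning. If a variant loses the co-IP but its phosphopeptide binds only a few times more weakly, check its phosphorylation on a Phos-tag gel beside phosphatase-treated and alanine controls, since moderate defects in both can look like complete loss.

Report each variant as a percentage of wild type with confidence intervals, using thresholds set beforehand. Include a benign population variant if possible, and tell the clinicians that normal binding does not establish that a variant is harmless.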